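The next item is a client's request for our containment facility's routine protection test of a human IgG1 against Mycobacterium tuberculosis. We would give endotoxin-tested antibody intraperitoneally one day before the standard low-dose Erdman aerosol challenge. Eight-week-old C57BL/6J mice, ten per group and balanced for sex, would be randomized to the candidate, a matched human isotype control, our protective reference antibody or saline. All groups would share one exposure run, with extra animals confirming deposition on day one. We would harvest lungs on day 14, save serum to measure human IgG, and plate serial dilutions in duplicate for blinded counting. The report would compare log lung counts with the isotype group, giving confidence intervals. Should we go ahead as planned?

Our conclusion will rest on the gap between candidate and isotype, so we need to know whether anything except antigen binding could open it. Human IgG1 is foreign to mice, and anti-human antibodies could hasten its clearance in the second week. But both groups receive the same foreign constant regions, the antibody is present when infection begins, and the saved serum should reveal any large imbalance in exposure. Human IgG1 also engages mouse Fc receptors well enough for a fair test. Endotoxin could make one preparation look protective by stimulating innate immunity, but we already test for it.

Could the groups start with different burdens? They share one aerosol run and are randomized and balanced for sex, so variation in deposition should add scatter without favouring anyone, and the day-one animals will confirm the dose. At the other end, a binding antibody could clump bacilli in the homogenate and lower colony counts without killing anything, which the isotype would not do. That seems a small risk after fifteen days of clearance followed by homogenization in buffer, and too speculative to justify extra containment work. Blinding takes care of counting bias.

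Day 14 largely precedes T-cell control in the lung, so we could miss a benefit that emerges later. That limits the claim to early bacterial burden, which is what this test is meant to measure. Ten mice per group may also leave a modest effect unresolved, but the confidence interval will show that. The reference antibody tells us whether this run could detect protection, and saline tells us whether the isotype has an effect of its own.

We can be fairly confident that either a positive or a negative result will be interpretable, so we should go ahead as planned.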